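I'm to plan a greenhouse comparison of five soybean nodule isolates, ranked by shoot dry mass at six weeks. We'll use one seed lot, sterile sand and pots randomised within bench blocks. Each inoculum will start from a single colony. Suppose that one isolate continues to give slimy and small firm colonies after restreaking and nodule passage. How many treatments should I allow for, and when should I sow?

Uneven light is the obvious concern, but the randomised blocks cover it.

I'm less sure about letting one colony define one treatment. Wherever units cling together, what looks like an individual may be several. I remember that gene delivery particles can cluster even after purification, so that a sizing instrument reports them as single big ones. My colony could similarly have two founders, probably clumped, and nodules can house both. I would then be ranking a partnership, in proportions I don't control, under one strain's name.

So I can't read those persistent forms as dimorphism, and sowing must wait. I'll vortex single colonies flat out for five minutes in buffer with sodium deoxycholate. With no established dose, I need a dilute series and a detergent-free control to confirm that both types survive. Dilution plates get at least a week, followed by another round to see whether the descendants breed true, and BOX-PCR on three cultures per line. I'll reserve room for six inoculated treatments plus uninoculated controls, and test the two lines separately if they prove stable and distinct.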